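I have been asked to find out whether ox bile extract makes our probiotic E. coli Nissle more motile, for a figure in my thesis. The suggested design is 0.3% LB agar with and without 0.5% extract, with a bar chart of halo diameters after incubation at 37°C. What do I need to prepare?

I need spare plates first. Bile salts can weaken this agar and broaden halos even at 0.1%, and our extract might do likewise. My bars alone would not tell a yielding gel from a wetter surface or faster cells.

I'll warm uninoculated plates of both kinds to 37°C and compare how far matching beads sink in the same time. If the extract plates are softer, I'll try increasing their agar until the bead depths agree, then plot control, unadjusted and matched halos together. The bead test goes first on the schedule, and the axis will read "spreading".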